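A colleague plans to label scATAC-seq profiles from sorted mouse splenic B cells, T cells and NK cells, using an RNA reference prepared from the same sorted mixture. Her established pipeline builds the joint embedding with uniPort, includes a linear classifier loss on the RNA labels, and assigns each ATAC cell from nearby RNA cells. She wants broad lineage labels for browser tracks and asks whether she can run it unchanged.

The embedding comes from uniPort, whose label transfer is not detectably altered by this loss. The term would deserve attention in GLUE, where it reduces accuracy, or if the ATAC sample held types missing from the reference, on which about half of methods grow more confidently wrong. Here both assays contain the same three sorted populations. She shouldn't credit the loss with any improvement, but she has no reason to rebuild a working pipeline to remove it. She should run it unchanged and make her tracks.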